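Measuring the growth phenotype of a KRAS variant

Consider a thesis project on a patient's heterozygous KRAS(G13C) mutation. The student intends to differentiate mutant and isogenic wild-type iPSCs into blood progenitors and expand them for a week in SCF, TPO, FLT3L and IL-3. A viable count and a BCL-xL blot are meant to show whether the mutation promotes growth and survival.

The cytokines determine which genotype comes out ahead. Mutant iPSC-derived progenitors show more cycling and less death than wild type in SCF plus FLT3L, whereas cultures containing IL-3 yield fewer mutant than wild-type cells. The proposed cocktail thus conceals the advantage. The blot also misleads, because surviving mutants carry extra BCL-xL even in rich medium, where the population has no survival benefit.

A sound design crosses both genotypes with SCF/FLT3L, SCF/FLT3L/IL-3 and all four factors. Starting concentrations are 50 ng/ml each for SCF, FLT3L and TPO, and 10 ng/ml for IL-3. Each well of a 48-well plate receives 4,000 Lin−CD34+CD43+ cells sorted on day 14. Seven days later, bead-based flow counts give viable number, EdU with a DNA stain gives cycling, and sub-G0/G1 and Annexin V/7-AAD measurements give death.

Because laboratories disagree on the outcome, the student should check the direction across three or more differentiations. The expected finding is a mutant lead that reverses with IL-3, and the thesis should state the observed ranking separately for each cocktail.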